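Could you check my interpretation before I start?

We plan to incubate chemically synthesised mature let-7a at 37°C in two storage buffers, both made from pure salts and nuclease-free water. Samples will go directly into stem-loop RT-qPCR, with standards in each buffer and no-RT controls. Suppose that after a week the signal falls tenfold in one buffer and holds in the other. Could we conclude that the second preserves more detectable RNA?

Yes. A persistent signal does invite the question of whether a sturdier molecule with the same sequence is standing in for the fragile one. That requires such a molecule to be in the tube.

In cell extracts, DNA encoding the precursor can inflate stem-loop readings while no-RT controls stay clean, probably because reverse transcriptase copies it. Those samples call for DNase and a mock-treated comparison.

Chemical synthesis uses no DNA template, though, and your buffers supply none. There is nothing to digest, so assay the samples directly and read each against its own buffer's standards.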